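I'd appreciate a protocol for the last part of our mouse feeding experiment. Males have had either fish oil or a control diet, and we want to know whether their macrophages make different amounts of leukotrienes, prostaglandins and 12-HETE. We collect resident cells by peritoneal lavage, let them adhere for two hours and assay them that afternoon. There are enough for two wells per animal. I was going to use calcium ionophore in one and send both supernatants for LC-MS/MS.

Go ahead with ionophore. I would hesitate if you were growing macrophages from marrow with M-CSF and polarising them without serum. Those cultures can respond weakly to a short A23187 pulse, and filtered Staphylococcus aureus-conditioned medium (1%, 3 hours) tends to reveal more of their COX and LOX capacity. Yours are fresh peritoneal cells, which ionophore activates readily.

Wash away non-adherent cells and cover the rest with PBS plus 1 mM calcium chloride. Treat one well with 2.5 µM A23187 and the other with an equal amount of solvent. After 15 minutes at 37 °C, pipette each supernatant into two volumes of ice-cold methanol with deuterated standards. Leave at −20 °C for over 2 hours, then spin, acidify and clean up on C18.

Process both diets together, express amounts per unit protein, and treat each mouse as one replicate. No ranking of stimuli holds in every laboratory, so verify viability and a clear rise over solvent in your first control-diet samples before reading the diet comparison as usual.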